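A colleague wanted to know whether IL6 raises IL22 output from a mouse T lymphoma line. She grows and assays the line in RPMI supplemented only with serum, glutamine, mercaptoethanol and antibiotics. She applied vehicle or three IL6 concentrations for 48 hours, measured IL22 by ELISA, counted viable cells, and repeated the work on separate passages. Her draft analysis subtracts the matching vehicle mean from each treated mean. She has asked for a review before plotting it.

The thing to check in an assay like this is whether the medium supplies a second cytokine. Many lymphocyte cultures receive IL7 for survival, and it can enhance IL6-induced IL22 while producing little alone. In those cultures, subtracting vehicle leaves the enhancement inside the apparent IL6 effect, and the cells need washing and testing with and without IL7. Added TNFα or IL1β would raise the same question.

Her recipe contains none of these supplements, either during growth or during stimulation. There is no maintenance cytokine to withdraw, and IL6 is the only one she adds. Her comparison therefore answers her question, and the analysis should proceed as drafted.

For each passage, she should take mean IL22 at each concentration minus mean IL22 in vehicle, then plot those differences with their variation across passages. Passages are the independent replicates. Her existing counts let her also show output per viable cell, which distinguishes greater secretion from greater cell number. A reproducible increase can be reported as IL6-induced IL22 in this line under the stated culture conditions.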